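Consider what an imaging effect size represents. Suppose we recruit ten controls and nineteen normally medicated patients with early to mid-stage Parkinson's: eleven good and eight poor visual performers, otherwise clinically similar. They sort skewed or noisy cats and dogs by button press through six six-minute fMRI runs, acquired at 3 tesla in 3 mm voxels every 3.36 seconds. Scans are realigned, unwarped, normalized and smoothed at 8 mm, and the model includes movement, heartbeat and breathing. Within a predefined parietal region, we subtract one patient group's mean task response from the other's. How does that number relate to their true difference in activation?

Functional MRI follows neural activity through changes in blood oxygenation, so for each patient we obtain a noisy estimate of that response, averaged over the region. Had we picked the voxels where the groups differed most, we would have selected favourable noise and inflated the gap. Because we fixed the region beforehand, noise is as likely to shrink the difference as to enlarge it. Our subtraction therefore gives an approximately unbiased estimate of the true difference in that region's response. With eleven and eight patients, its standard error is roughly half the between-patient standard deviation, so we report the number as it stands, with a 95% confidence interval of about one standard deviation either side.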